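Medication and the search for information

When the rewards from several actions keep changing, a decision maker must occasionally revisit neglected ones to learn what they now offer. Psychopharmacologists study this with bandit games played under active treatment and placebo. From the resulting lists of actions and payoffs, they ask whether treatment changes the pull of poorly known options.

People repeat actions from several trials ago, rewarded or not. A previous-choice bonus leaves this looking like uncertainty avoidance, so treatments that reduce repetition can obscure reduced exploration.

Instead, give every action a trace, initially zero, updated each trial as H ← (1 − α)H + αc, where c is 1 if taken and otherwise 0. Fit P ∝ exp[β(μ + φU + ρH)], with Kalman-estimated reward μ. Counting distinct alternatives tried since the action's last use provides a workable U.

Estimate treatment's effect on exploration, φ, while letting ρ, logit α and β shift too. Masking remains thinly documented, so compare against α = 1.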